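How much does a positive result really promise? I ask because of two cases I wish I had met as a student.

Microbiologists count Pseudomonas colonies that clear milk agar as cooperators, which supply their share of digestive enzymes. But clearing mainly reports one enzyme, and growth on milk protein needs a second. Mutants that rely on their neighbours for it are counted too.

In Hydra, gadolinium multiplies the cups with which cells engulf fluid, without detectably adding filled vesicles, possibly because cups stall. Anyone who budgets animals from cup counts runs short. Each assay sees one requirement met and leaves another unexamined.

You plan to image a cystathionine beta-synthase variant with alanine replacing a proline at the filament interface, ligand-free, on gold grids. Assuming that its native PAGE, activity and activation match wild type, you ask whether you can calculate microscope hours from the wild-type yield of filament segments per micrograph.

Your calculation would also turn partial evidence into a yield of finished product. Activity is your cleared milk, since dimers catalyse and can be activated without polymerizing. Oligomer bands are your cups, since they don't guarantee long filaments in ice. Such a variant can pass everything and freeze almost entirely as dimers. Unlike extra Hydra, extra hours might then buy you nothing.

Let the residue's location guide you, and budget for single particles first. Compare melting temperatures with wild type, taking a drop as a further warning. Then book a short screen of both proteins at matched concentration and buffer. Blob-pick dimers in a box 1.5–2 times their longest axis, with no helical symmetry. Some interface variants do keep their filaments, so calculate the long session from whatever that screen shows.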